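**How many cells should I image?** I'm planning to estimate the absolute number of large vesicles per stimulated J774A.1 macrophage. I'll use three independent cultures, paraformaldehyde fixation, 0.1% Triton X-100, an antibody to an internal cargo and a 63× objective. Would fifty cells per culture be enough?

**Best answer:** Your count comes after an extraction, and extractions tend to carry off whatever is loosely attached. Antibody mapping by electron microscopy may suffer likewise: weakly bound fragments possibly drop off during purification, leaving their sites apparently unused. Your Triton will probably remove vesicles while sparing cells, so more imaging would only sharpen an underestimate.

Settle the staining before the sample size. These vesicles detach at a mere 0.01% SDS plus 0.004% Triton. Pilot 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, followed by one careful wash, and size the experiment from that pilot's variation. You may still lose about half, so estimate retention from transmitted-light counts just after fixation and after staining, and present the stained number as a floor.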